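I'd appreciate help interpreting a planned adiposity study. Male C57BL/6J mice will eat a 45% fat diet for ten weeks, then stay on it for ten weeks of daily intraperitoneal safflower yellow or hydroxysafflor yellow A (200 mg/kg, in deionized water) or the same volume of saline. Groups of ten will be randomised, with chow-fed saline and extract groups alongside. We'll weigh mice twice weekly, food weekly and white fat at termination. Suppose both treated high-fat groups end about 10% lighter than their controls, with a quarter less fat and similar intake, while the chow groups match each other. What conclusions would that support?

My first thought is whether seventy daily injections could cause enough inflammation to hold weight down. They might, but the controls are injected just as often, so the route alone cannot explain the difference.

A saline control does assume that the test solution is about as bland as saline, and these are made in water. At an assumed 10 mL/kg, hydroxysafflor yellow A would be roughly 30 mM, which is markedly hypotonic. That could irritate the peritoneum, although a few tenths of a millilitre should equilibrate quickly. To remove a quarter of the fat, I would expect irritation to be severe enough to depress feeding or leave some mark on the chow mice given extract. Neither happens. Lean mice have less fat to lose, so they are an imperfect check, but I think this is an unlikely main cause. Making the solutions isotonic and inspecting the peritoneum at termination would address it cheaply.

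I also wonder how much similar intake tells me. Weighing the hopper works best with hard chow, whereas high-fat pellets crumble. Roughly, a 4 g difference, mostly fat, represents 30 kcal, or about 0.4 kcal a day over ten weeks. That is only around 3% of intake, which weekly weighing could easily miss. This limits what I can say about mechanism, but leaves the fat measurement intact.

I would conclude that both preparations, at this intraperitoneal dose, reduce body weight and white fat relative to controls in male mice already on a high-fat diet, without a large fall in intake. The extract has no evident effect in chow-fed mice. The matching responses are consistent with hydroxysafflor yellow A being an active constituent, though they don't show that it explains all the extract's activity. Increased energy expenditure and oral efficacy would need their own experiments, and the weight curves will show whether the mice lost weight or simply gained less.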